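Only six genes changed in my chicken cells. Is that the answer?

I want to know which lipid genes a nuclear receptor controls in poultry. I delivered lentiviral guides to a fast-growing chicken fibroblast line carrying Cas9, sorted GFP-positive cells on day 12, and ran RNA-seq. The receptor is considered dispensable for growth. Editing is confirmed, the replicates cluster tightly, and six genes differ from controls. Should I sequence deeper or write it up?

Repeat it with a day 4 harvest first. In a dividing, edited pool, a broad response can appear on days 3–5 and be gone by about day 7. Cells with a working receptor may take over, or the knockouts may compensate. More reads cannot recover that response, so call your current result inconclusive.

GFP marks guide delivery, and many green cells still make functional protein. With a null fraction f and an r-fold change in those cells, the pool changes about (1 − f + fr)-fold. A fourfold drop reads as 30% when f is 0.4, and under 8% when f is 0.1. Even supposedly dispensable genes can lose their knockouts this way.

Evidence for fading is limited and labs disagree, so check your fibroblasts on days 2, 3, 4, 5 and 7 with same-day controls. Measure frameshifts and protein each time, and use the earliest signature that repeats across three guides. If it fades as frameshifts decline, suspect selection. If it fades while the protein stays absent, suspect compensation.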